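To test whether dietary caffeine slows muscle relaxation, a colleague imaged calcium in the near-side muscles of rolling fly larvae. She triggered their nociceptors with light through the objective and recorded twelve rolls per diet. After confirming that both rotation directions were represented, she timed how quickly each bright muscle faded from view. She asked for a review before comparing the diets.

These movies probably contain only about two relaxing views per diet. Larvae roll toward nociceptive input, so this trigger mostly shows muscles contracting into the bend, whichever way they rotate. Fading there can reflect blurring while activity continues. She should classify each roll and measure decay only where muscles lengthen out of the bend. To obtain enough, she can activate downstream Goro neurons, which gives both views, or budget six rolls per relaxing recording. That estimate has limited support, so she should check the yield under each diet.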